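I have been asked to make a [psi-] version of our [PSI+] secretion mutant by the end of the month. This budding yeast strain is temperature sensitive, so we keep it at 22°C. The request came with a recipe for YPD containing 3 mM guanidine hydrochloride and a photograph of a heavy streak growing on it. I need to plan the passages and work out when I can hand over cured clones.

That recipe assumes 30°C. At 22°C, 3 mM guanidine can slow even wild type or stop it forming colonies. The photograph settles little, because streaks fare better than diluted cells, and I need isolated colonies.

First I'll find the warmest incubator this mutant tolerates. There I'll spot serial dilutions of the mutant and its wild-type parent on 0, 0.5, 1, 2 and 3 mM. The parent also goes on the same batch at 30°C, where normal growth would argue against bad plates. I'll compare colony sizes on the same day, wait for latecomers, and take the highest dose that dependably gives separate colonies.

That dose might be too weak to cure. The evidence is only qualitative, with no established working dose at 22°C, so I'll passage a [PSI+] reporter through single colonies with and without drug, then score the cured fraction on drug-free plates. Curing needs divisions, so days of arrest won't count toward my schedule.

If nothing allows both growth and curing, I'll transiently express dominant-negative Hsp104. I'll promise a date after the pilot.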